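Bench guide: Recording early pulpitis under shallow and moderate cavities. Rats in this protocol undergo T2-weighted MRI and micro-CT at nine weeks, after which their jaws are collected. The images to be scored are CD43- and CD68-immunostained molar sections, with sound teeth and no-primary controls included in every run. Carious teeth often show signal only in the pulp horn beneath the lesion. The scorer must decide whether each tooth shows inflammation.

1. Count positive cells in the horn as evidence of inflammation, even when the remaining pulp is clear. Horn-only signal misleads on T2-weighted MRI, where healthy horns are already bright. Here you are scoring stained cells, which sound horns are expected to lack.
2. Check the run's controls and count only staining associated with a nucleated cell, to exclude background.
3. Divide the count by horn area so that teeth are comparable, and record a clear excess over sound controls as local pulpitis.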